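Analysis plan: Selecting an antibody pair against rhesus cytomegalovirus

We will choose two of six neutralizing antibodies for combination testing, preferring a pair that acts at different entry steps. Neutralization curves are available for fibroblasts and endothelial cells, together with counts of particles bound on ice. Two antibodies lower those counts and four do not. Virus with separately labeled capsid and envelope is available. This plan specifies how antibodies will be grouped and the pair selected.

The conventional grouping would label the four antibodies that spare cold binding as post-attachment inhibitors. However, binding on ice may largely reflect heparan sulfate tethering, and an antibody that spares it can still halve the particles retained at 37°C. We could therefore pair two attachment inhibitors unknowingly. No antibody will be classed as post-attachment without warm counts and a separate penetration score.

1. Virus will be preincubated for two hours at 37°C with buffer, a neutralizing antibody dose or matched inactive IgG. Each mixture will supply the cold, warm and infectivity assays.
2. Cold samples will bind for 60–90 minutes on ice before washing and fixation. Heparin will verify detection of tethering only.
3. Warm samples will receive virus directly at 37°C for 20 minutes, then medium containing the same treatment, and will be fixed 100 minutes later.
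4. We will count surface and internal particles together, without protease stripping. A is treated particles per cell divided by control particles per cell.
5. Capsids lacking envelope signal will count as penetrated. P is the treated penetrated fraction divided by the control fraction.
6. Reduced cold binding will indicate impaired initial attachment. Normal cold binding with low A will suggest impaired stable attachment. Normal binding in both arms with low P will support a penetration block. Mixed effects are allowed, and each cell type will be classified separately.
7. A × P will estimate relative capsid delivery. Infection far below this value will be reported as partly unexplained.
8. Suspected later blocks will be checked by adding antibody after cold binding, warming, and briefly pulsing with polyethylene glycol. Rescue without increased control infection implicates fusion or preceding uptake, but leaves an additional attachment effect possible.

We will favor a pair with one antibody that mainly reduces attachment and one that mainly lowers P, ideally in both cell types.

The cause and generality of cold-warm discrepancies are unproven. We will use identically labeled virus in both arms and an early time course to check whether low A reflects degradation.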